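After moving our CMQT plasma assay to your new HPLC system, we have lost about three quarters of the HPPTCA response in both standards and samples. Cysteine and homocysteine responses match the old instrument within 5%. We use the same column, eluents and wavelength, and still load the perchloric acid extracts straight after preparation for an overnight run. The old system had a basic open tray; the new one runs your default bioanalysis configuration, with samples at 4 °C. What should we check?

Check the sample temperature first. My best bet is that the HPPTCA signal kept developing in the acid extracts on your old room-temperature tray, and cooling to 4 °C has removed that unplanned incubation. Cysteine and homocysteine label within minutes, whereas HPPTCA's sulfur is held in a ring. Acid probably opens it, and leftover CMQT takes about five hours at room temperature to finish labelling. The unchanged thiol responses also argue against a general injector or detector fault.

To test this, prepare a standard and a plasma pool, and split each extract between the 4 °C tray and capped amber vials at your old room temperature. Inject at roughly 0, 2, 4, 5, 8 and 16 hours. If the warm vials climb towards the old response while the cold ones lag, you have the cause. For a quicker look, leave one of last night's vials on the bench for a few hours and reinject it.

If confirmed, hold all acidified standards and samples at a controlled 22 to 25 °C for five hours, or until your response plateaus, without neutralising or removing excess CMQT. The derivative then keeps for at least two days at room temperature. If you load at 4 °C, check that it stays steady overnight. Setting the tray to 25 °C should also restore the signal, but without the hold early injections will still read low. If there is no usable plateau, stagger preparation so every vial is the same age at injection.

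If warming and mixing restore the peak immediately, suspect precipitation or adsorption in the cold, and run with a warmer tray. If temperature makes no difference, the next candidate is adsorption of this phosphorylated analyte to new metal surfaces. That typically gives tailing, proportionally greater losses at low concentration, and improvement with repeated concentrated injections. Conditioning or an inert flow path should help. Failing that, compare the peak's spectrum, retention and integration with an old run, and turn off any reference wavelength.

Review your old batches for trends with injection order too, since samples injected before the plateau read low, while calibrators injected early inflate later results. A pooled QC every ten injections will reveal this in future.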